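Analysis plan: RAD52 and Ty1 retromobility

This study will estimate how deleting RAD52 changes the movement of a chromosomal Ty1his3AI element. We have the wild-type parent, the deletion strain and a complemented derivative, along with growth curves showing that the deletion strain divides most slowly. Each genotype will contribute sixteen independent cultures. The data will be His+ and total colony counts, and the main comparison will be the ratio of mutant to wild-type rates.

The natural first choice would be to saturate all cultures and apply a standard fluctuation estimator. We will not do so, because His+ frequency does not simply accumulate. Apparent rates from early stationary phase can be roughly one-sixth of mid-exponential values, and the reduction need not be equal across genotypes. Our primary analysis will include only cultures harvested in mid-exponential phase, after matched doublings, and plated without outgrowth.

Starters will be grown at 30°C and diluted to about 5,000 cells/mL for growth at 20°C. The target will be 10⁷ cells/mL, lowered for all strains if any pilot curve is already bending there. We will define doublings as g = log2(final viable density / initial viable density) and schedule each genotype by time = lag + g × doubling time. The parent should need about two days, and the deletion strain longer.

Cultures will be plated on histidine-free and rich media as soon as their measured density reaches the target. Sparse counts will be remedied with greater culture volume, without lengthening incubation.

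Frequency will be the His+ count divided by the viable count, each corrected for dilution. Because fluctuation estimators assume equal fitness, we will call their outputs apparent rates and tabulate them with phase and achieved doublings.

Any culture that must be regrown will be analyzed separately, since His+ frequency decays with doublings even at 30°C. We will plate one, three and ten times the cell number implied by its earlier frequency. Frequencies before (f0) and after (f1) will give retention per doubling, w = (f1/f0)^(1/g), predicting about f0 × w^g for similar regrowths. Regrowth doublings will come from colony-forming units, as the dilution factor understates them when many cells fail to resume division.

The cause of the loss is unproven, and its magnitude in our background is unknown. Before attributing a difference to mobility, we will confirm similar doublings, reproduce it at a second harvest density, and compare w among genotypes.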